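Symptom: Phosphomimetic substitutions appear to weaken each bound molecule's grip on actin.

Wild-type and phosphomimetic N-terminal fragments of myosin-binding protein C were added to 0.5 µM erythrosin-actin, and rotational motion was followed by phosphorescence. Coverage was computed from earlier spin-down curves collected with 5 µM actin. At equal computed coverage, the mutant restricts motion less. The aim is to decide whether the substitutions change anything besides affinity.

Redo both spin-downs with 0.5 µM actin before interpreting the difference. Use tenfold larger volumes, every titration concentration, and the optical assay's label, phalloidin, buffer and temperature. Compare restriction at equal measured coverage.

Fitted Kd and Bmax sometimes mispredict binding at lower actin, so the mutant may simply be scarcer on the filaments than you computed. Neither accounting for depletion nor validating the wild type excludes this. A twofold error is plausible but rests on little evidence, so let each fragment's new curve show whether its old one held.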